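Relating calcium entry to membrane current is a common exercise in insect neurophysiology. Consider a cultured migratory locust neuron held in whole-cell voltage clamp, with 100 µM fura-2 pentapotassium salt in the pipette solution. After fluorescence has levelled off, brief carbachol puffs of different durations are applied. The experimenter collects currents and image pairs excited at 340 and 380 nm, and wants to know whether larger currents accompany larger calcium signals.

The route by which an indicator enters a cell determines which precautions it needs. When locust cultures are bathed in AM esters, several common dyes soon end up in intracellular compartments or back in the medium. Such experiments are best begun with Cal-520 AM and an ionophore test. Here the salt form passes straight into the cytosol, and the pipette continually replenishes it. The bulk-loading difficulty is absent, and ordinary ratio analysis with fura-2 is appropriate.

First subtract background separately at each wavelength, using a somatic outline that excludes the pipette. Calculate R = F₃₄₀/F₃₈₀ for every image pair, and measure each response as peak R minus the mean R before the puff. Next subtract the holding current and integrate the evoked current to obtain charge. Plot the change in ratio against the magnitude of that charge for each cell.

As in any whole-cell experiment, monitor access resistance and leak, and repeat a reference puff to detect rundown. Calibration is needed if the results are to be expressed as calcium concentrations, but ratios suffice to show whether the two signals rise together.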